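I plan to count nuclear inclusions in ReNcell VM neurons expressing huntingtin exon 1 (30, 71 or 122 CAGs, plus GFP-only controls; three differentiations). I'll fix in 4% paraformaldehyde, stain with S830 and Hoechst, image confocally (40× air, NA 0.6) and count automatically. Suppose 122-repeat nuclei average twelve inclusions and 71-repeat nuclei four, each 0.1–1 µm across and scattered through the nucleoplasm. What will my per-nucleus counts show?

If these counts came out wrong despite clean GFP-only and 30-repeat controls, the likely cause would be missed inclusions, since negative controls only reveal false positives.

At NA 0.6, resolution is roughly 0.5 µm laterally and 3 µm axially. Neighbours could therefore merge, but twelve objects scattered through a nucleus about 9 µm across should lose only one or two this way, and four should rarely lose any.

Dimness matters more. An object below the resolution limit still appears if it is bright enough, but a 0.1 µm inclusion has a hundredth of the surface and a thousandth of the volume of a 1 µm one. Its weak signal is spread across a focal volume that also contains diffuse huntingtin. A threshold that rejects this background will probably discard many inclusions below roughly 0.3 µm.

Expect counts below twelve and four, perhaps around half if small inclusions are common, with controls near zero. The 122-repeat line should still rank above the 71-repeat line, but the threefold ratio may be distorted by merging and differing size distributions. Report these as detectable inclusions, and measure the shortfall on a subset using 1.4 NA oil z-stacks, ideally with super-resolution.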